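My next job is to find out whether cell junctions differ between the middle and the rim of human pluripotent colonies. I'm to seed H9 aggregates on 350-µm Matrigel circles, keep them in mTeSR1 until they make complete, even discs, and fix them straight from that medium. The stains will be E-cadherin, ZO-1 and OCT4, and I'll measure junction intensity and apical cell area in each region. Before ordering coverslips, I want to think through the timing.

Letting each disc fill before fixation matters most. A gap would give interior cells a free border of their own, muddying the very comparison I'm trying to make. Complete coverage also puts the rim at the same radius in every colony.

I do recall that these same cells on these same islands mostly form domes if they are full when SB431542 and CHIR99021 go on. If I wanted central protrusions, I would induce with some matrix still exposed and check shape from the side. But my colonies go directly from mTeSR1 into fixative while still pluripotent. No induction follows, so there is no later protrusion to lose by waiting.

I'll feed daily and inspect the circles until the gaps have closed. After staining, I'll confirm OCT4 expression, define a central zone and an outer band of fixed dimensions, and image both with identical settings. Each colony will supply one paired comparison. The timing stands as written, and I'll fix at full coverage.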